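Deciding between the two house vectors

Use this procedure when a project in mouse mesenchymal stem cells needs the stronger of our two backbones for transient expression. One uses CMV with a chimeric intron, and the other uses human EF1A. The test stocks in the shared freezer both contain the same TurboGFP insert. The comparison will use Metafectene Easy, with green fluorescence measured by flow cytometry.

1. Use the stocks as they are. Rankings mislead when reporters differ, as when the pmaxGFP protein outscores TurboGFP in brightness and percent positive in these cells. These stocks share an insert, so the reporter favors neither.
2. Transfect both in parallel with a nonfluorescent plasmid, which supplies the background threshold.
3. At 48 hours, gate intact cells and record percent positive and mean intensity of positives, to capture how many express and how strongly.
4. Give the project the higher-scoring backbone, because the difference belongs to the vectors.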